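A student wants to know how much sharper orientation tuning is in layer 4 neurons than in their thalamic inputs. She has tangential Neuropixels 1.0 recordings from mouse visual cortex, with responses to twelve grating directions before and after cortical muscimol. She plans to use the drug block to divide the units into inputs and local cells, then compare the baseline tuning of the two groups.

**1. What happens to her comparison if inputs are defined as units that hold their rate?**

Muscimol in cortex can reduce thalamic axon firing by roughly 80%. Many inputs would therefore join the cortical group, blurring any tuning difference and leaving a tiny, unrepresentative input sample.

**2. How should she build the groups instead?**

She should keep small, complex clusters and calculate rate after divided by rate before for stable units in nearly silent cortex. Inputs may retain around a fifth while their neighbors retain around a fiftieth, though no validated boundary separates them. A putative input must also show, in its multichannel average, a fast spike and then a second peak extending beyond 1 ms and 10 channels. Units with conflicting evidence enter neither group.

**3. What should she verify before trusting the tuning difference?**

Labs disagree about this suppression, so she should test her labels in further recordings. Geniculate tetrodotoxin (100 nL, 100 µM), given after muscimol, should abolish the inputs' remaining spikes. She can then repeat the comparison using only confirmed axons.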